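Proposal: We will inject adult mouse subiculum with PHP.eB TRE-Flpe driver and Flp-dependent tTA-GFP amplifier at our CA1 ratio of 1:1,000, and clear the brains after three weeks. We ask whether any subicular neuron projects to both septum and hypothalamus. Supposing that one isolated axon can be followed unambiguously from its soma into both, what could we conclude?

Review: The applicants carry a dose from one cell type to another. Cells that need a stronger input can then stay silent and be counted as absent. With these vectors, Purkinje cells need about 1:30, some 30–300 times more driver than CA1, probably because the initial Flpe leak starts feedback less readily. Some subicular types might likewise be missed.

That would damage a census, or a claim that branching neurons do not exist. This proposal, however, asks whether there is at least one, and cells left dark cannot undo an axon that has been traced.

The supposed result would establish that such neurons exist, though not how common they are. That conclusion needs no regional titration of the driver. I recommend injecting at 1:1,000, with the amplifier concentrated as usual, and tracing as proposed.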